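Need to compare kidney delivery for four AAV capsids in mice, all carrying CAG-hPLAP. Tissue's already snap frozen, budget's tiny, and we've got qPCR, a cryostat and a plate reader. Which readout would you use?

I'd stain cryosections with BCIP/NBT. It's cheap and shows which kidney cells each capsid actually transduces.

Cut 10 µm sections, fix in 4% paraformaldehyde for 10 minutes, wash, and heat in preheated PBS at 65 °C for 60 minutes to suppress endogenous phosphatase. Develop at pH 9.5 with 1 mM levamisole, running all capsids together alongside uninjected kidney and a positive tissue. Score percent positive area blind in ImageJ, separating glomeruli, cortical tubules and medulla.

Add qPCR for vector genomes per diploid genome if you need physical delivery, remembering that it also counts nonexpressing vector. RT-qPCR with no-RT controls is better if staining is faint or the ranking is close. I'd skip the plate assay, since mouse kidney homogenates can keep enough endogenous phosphatase activity to swamp weak expression, even after an hour at 65 °C and with homoarginine.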